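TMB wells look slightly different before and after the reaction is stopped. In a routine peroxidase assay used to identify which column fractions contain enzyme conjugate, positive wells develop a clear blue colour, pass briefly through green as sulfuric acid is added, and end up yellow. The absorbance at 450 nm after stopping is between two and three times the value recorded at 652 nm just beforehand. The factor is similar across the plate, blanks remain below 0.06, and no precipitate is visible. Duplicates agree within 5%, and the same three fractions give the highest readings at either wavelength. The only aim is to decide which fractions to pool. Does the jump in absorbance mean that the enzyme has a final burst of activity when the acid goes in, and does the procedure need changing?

No, the jump is normal TMB chemistry, and your procedure needs no change. Acid inactivates the peroxidase and converts the blue charge-transfer complex into the yellow diimine, which absorbs more strongly at 450 nm than the blue form does at 652 nm. A two- to threefold increase is expected, and the fleeting green is simply blue and yellow together.

Your low blanks, close duplicates and matching rankings all support pooling those three fractions. Use the blank-subtracted 450 nm values, read within about 15 to 30 minutes of stopping, since the yellow slowly fades. Free peroxidase also gives a signal, so if you haven't already, check that the three fractions sit where you expect the conjugate to elute.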